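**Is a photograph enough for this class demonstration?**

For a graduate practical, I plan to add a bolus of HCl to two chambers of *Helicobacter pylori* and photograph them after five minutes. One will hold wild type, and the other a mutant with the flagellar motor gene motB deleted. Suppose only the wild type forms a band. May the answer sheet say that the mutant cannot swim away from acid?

**Best answer**

Yes, that answer is correct, and the photograph is enough for your demonstration.

An absent band is misleading when the mutant can still swim and steer and has merely lost a chemoreceptor. *H. pylori* without TlpB, for example, makes no band minutes after a bolus but leaves the neighborhood of an acid point source within seconds. Assigning receptors in such strains calls for early movies and combined knockouts.

Your deletion is in motB, however. MotB is part of the stator that drives flagellar rotation, so these cells have paralyzed flagella. They cannot swim in the first second or in the fifth minute, whatever shape the acid gradient takes. No remaining receptor can compensate, because there is no working motor for it to control. There is therefore no early escape for your photograph to miss.

Run the two chambers as planned, and put this on the answer sheet: "The motB mutant forms no band because it cannot rotate its flagella and so cannot swim away from acid."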